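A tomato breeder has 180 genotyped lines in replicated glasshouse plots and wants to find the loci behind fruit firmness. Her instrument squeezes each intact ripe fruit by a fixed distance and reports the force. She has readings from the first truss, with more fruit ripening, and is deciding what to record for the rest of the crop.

Suppose force = aS + bF + noise, where S is skin strength, F is flesh firmness, a and b are positive weights, and noise includes size and turgor. An allele shifts force by aΔS + bΔF, so opposing tissue effects can cancel. Measuring each tissue preserves them.

She should therefore add trained assessors' separate nine-point skin and flesh scores, dropping them only if compression matches their heritability and held-out genomic prediction. Such scores can outperform compression in strawberry, but this explanation and its transfer to tomato are unconfirmed, so her own comparison must decide.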